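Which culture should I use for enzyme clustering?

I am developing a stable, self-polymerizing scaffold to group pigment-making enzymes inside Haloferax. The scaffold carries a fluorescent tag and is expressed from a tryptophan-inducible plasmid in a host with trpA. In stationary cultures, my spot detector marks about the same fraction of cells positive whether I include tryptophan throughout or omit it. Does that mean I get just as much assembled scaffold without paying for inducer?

Your detector tells you how many cells contain a visible cluster, which says little about how much scaffold they contain. This promoter leaks in stationary phase, and a little polymerizing protein is probably enough to make a spot. An uninduced cell with several tiny clusters can therefore receive the same score as an induced cell with one body about ten times brighter.

First, photograph both cultures with one exposure that leaves the brightest bodies unsaturated. Record clusters per cell, their areas and their intensities above background. Also compare mean cell intensity minus background with a plasmid-free host, using a logarithmic axis.

Next, find out whether the clusters disperse. Dilute each culture into fresh medium at its original tryptophan concentration and look at 0, 6, 12 and 18 hours. Spots due to leakage should be gone in roughly half a day. Single bright bodies that remain may be inclusion bodies, so try shorter induction or concentrations between 0 and 0.25 mM.

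These expectations rest on limited evidence from tagged FtsZ1. Your scaffold could persist while correctly assembled, so measure its own brightness ratio and check pigment output before choosing a condition.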